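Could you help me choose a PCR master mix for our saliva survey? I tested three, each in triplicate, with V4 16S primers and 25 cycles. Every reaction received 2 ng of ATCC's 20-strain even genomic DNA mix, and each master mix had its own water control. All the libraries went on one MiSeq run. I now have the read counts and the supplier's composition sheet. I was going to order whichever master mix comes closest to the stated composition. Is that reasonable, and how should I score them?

Convert the supplier's composition into expected 16S read shares first, because every score depends on that target. Multiply each strain's fraction of genome copies by its 16S copy number, then divide by the sum of those products. If the sheet lists DNA mass, divide by genome size beforehand. If it already lists 16S shares, use them directly.

Ranking against one mock can mislead when the mock consists of whole cells that must be extracted. ATCC's whole-cell version can yield roughly five times its nominal Bacillus share, even with kits that work well on other material, so extraction comparisons need a second supplier's cells. You put purified genomic DNA straight into the PCR. No cell preparation or extraction contributes to your results, and you can go ahead as you intended.

1. Process all libraries with identical filtering, chimera removal and classification settings.

2. Inspect the water controls, and note any master mix that brings substantial contamination.

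3. Sum observed and expected shares by genus. One strain can produce several sequence variants, so counting variants would exaggerate richness.

4. Look into missing genera before penalizing an enzyme. Standard V4 primers amplify Cutibacterium poorly, and some enteric bacteria may be classified only to family.

5. Divide observed by expected share for every genus. Agreement within about 1.5-fold is a reasonable aim for DNA, although this is only a rough guide.

6. Calculate Bray-Curtis dissimilarity from the expected profile for each reaction. With proportions, this is half the sum of the absolute differences.

7. Order the master mix with the lowest mean dissimilarity and acceptable water controls. If the gaps between products are no larger than the scatter among triplicates, let price and convenience decide.

This settles the PCR reagent. How well you extract DNA from saliva is a separate question.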